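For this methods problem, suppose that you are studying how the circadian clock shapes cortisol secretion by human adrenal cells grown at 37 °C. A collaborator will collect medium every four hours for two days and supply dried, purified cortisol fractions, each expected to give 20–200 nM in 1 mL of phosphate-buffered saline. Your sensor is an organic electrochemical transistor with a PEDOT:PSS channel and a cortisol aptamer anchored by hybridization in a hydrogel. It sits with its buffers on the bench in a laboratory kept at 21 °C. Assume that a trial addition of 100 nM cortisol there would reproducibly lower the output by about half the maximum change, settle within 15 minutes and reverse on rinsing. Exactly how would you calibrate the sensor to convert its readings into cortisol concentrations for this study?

The natural choice is a cortisol standard curve in phosphate-buffered saline at bench temperature, provided that standards and samples meet the sensor under the same conditions.

Temperature affects aptamer binding and the anchoring duplex, but 37 °C applies only to the cells. The fractions arrive dry and will be dissolved in buffer at 21 °C, so warming the standards would create a mismatch. Medium proteins, salts and related steroids could alter the response, but the samples are purified cortisol. Slow equilibration and irreversible loss of aptamer are also unlikely, given a reproducible response that settles and reverses.

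Saturation could flatten the circadian peaks. However, half-maximal response near 100 nM implies, for simple binding, about 20/(100 + 20) = 17% of maximum at 20 nM and 200/(100 + 200) = 67% at 200 nM. The range is therefore usable, although curved.

The ordinary calibration at 21 °C is appropriate. Prepare 0, 10, 20, 50, 100, 200, 500 and 1,000 nM cortisol in the same buffer used to dissolve the fractions. With gate and drain voltages fixed, record a stable buffer baseline, apply 1 mL of standard, read the current at 15 minutes and rinse back to baseline. Measure each standard three times in shuffled order on the device that will read the samples.

Express each response as the fractional decrease from baseline, R = (I₀ − I)/I₀, and fit R = Rmax × C/(K + C), where C is concentration and K is the half-response concentration. Dissolve each fraction in 1 mL of buffer, read it identically and calculate C = K × R/(Rmax − R). Multiplying by 1 mL gives the cortisol recovered in that fraction.

As the one precaution, read the samples in random order with a 100 nM standard interspersed, so that any drift is visible and cannot mimic a rhythm. With high confidence, the fit should give K near 100 nM and place the samples on the responsive part of the curve.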